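A fly that sleeps more when certain neurons are activated, and less afterwards, seems to be compensating for its extra rest. That reading can be wrong. The genetic switch used to reach those brain cells can also operate in the nerve cord, and cord neurons probably produce the later drop.

Similarly, the protein MPP8 is used to locate a gene-silencing complex, HUSH, on chromosomes. But MPP8 also binds there without HUSH, so its signal can climb while the complex is disappearing. In each case, a label reaches further than its reputation suggests.

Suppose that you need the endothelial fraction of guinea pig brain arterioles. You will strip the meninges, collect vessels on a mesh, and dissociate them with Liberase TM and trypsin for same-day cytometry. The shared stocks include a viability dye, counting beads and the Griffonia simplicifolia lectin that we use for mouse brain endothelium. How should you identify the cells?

Borrowing that lectin would let one label define a population in unfamiliar material. A label is only known to be exclusive among the cells on which it was tried, and any others that carry it inherit the target's name. Here the muscular vessel wall, like the fly's cord, could supply signal credited to something else, inflating your count.

In rat brain arterioles digested this way, the lectin can bind smooth muscle and leave CD31-positive endothelium unstained. The reason is unknown and laboratories' results differ, so for guinea pig this is a suspicion to test.

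1. Obtain CD31 and CD11b antibodies validated for guinea pig.
2. Stain a pilot with both and the lectin, in three separate colours.
3. Check whether lectin and CD31 mark the same live single cells.
4. Sort any lectin-only population and test for Acta2 and Myh11 enrichment over whole cortex, which would indicate smooth muscle.
5. Report endothelium as CD31-positive, CD11b-negative cells divided by all live single cells.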